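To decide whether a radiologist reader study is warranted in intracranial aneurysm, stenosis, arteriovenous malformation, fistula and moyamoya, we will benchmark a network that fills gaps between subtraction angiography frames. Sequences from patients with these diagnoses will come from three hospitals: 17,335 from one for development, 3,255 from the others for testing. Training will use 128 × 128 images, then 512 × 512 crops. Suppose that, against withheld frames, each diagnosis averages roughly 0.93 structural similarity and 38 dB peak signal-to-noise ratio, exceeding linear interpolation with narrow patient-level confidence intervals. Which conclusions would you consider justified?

Let's ask what these scores respond to. Peak signal-to-noise ratio measures average pixel error, and structural similarity measures local agreement in brightness, contrast and texture. Much of a subtraction angiogram is nearly empty background, and neighbouring frames resemble each other, so we could get high scores from a network that had learned nothing about contrast flow. But linear interpolation gets those same easy pixels, so beating it at outside hospitals is the informative result.

Could that advantage just be smoother background noise? Some could, although blending two frames already averages noise, and neither method can predict the withheld frame's own random noise. Blending makes its conspicuous errors at moving contrast fronts, where a trained network has real room to improve. We would expect some true vascular gain, and scoring within vessel masks would cheaply show how much.

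Now suppose the network erased a small lesion. At 38 dB, our root-mean-square error is about 1.3% of full scale. Losing a 10 × 10 pixel feature with 30% contrast from a 512 × 512 image would cost roughly 1 dB in that frame, and almost nothing in the average if it happened rarely. A briefly mistimed draining vein could hide just as easily. That would undermine a claim of diagnostic equivalence, but our decision is only whether to ask radiologists to look for such failures.

We can therefore conclude that the network reconstructs withheld frames better than linear interpolation on these measures, at the tested spacing, across all five diagnoses in two external hospitals, and that a reader study is warranted. That study should compare original and interpolated runs for aneurysm detection, stenosis grading, feeders, collaterals, early venous filling and invented vessels. Claims about diagnostic safety or achievable dose reduction must wait for it.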